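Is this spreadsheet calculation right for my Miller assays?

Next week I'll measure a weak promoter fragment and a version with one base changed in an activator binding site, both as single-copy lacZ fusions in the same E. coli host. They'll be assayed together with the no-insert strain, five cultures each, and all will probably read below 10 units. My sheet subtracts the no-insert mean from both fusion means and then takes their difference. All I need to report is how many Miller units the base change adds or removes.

Subtracting the no-insert mean can mislead when the remainder is taken as a weak promoter's activity. An E. coli chromosomal lacZ strain with no insert can read about twice a fragment's own background, so a functioning promoter can come out as zero. Anyone deciding whether such a fragment is active needs a version with its −10 elements inactivated.

You, however, want only the absolute difference between two fusions measured together, and the subtracted value drops out of that. Call the original's mean W, the variant's mean M and the no-insert mean B. Your sheet computes (M − B) − (W − B), which equals M − W whatever B happens to be.

The uncertainty in B drops out too. Use the standard errors of the two unsubtracted means, so that the standard error of the change is √(SE_M² + SE_W²).

Your calculation is right, and the strains you have are sufficient. Run the assay as planned and report M − W in Miller units with that standard error.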